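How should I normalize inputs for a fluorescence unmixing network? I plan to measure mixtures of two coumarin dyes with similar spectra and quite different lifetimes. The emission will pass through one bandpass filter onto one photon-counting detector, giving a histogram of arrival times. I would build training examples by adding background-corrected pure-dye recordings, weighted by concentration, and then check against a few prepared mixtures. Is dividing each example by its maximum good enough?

Yes. Using one scale factor becomes a concern when the input holds decays at many wavelengths. A network trained on summed references can then miss a minor component in real mixtures, probably misled by the relative intensities of the channels.

Your detector produces a single decay, so there is no intensity pattern across wavelengths and there are no dim channels to remove. Dividing by the maximum already leaves only decay shape. Add the references first, normalize synthetic and measured histograms the same way, and go ahead with your check on prepared mixtures.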